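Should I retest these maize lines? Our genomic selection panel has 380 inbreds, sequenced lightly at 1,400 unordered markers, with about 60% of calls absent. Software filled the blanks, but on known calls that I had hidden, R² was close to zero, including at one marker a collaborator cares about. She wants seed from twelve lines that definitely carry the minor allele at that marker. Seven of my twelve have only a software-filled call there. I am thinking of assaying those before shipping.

Most people would distrust those seven calls and run the assay, and so should you. Poor recovery misleads when it is used to reject an imputer for trait prediction. There, weak information pooled across many gappy markers can still beat mean filling, so cross-validated prediction should decide. Your collaborator, however, needs the actual genotype at one marker, and recovery is exactly what your masking test measured. Take the low score at face value. Genotype the seven directly, replace any noncarriers, and ship only confirmed lines.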